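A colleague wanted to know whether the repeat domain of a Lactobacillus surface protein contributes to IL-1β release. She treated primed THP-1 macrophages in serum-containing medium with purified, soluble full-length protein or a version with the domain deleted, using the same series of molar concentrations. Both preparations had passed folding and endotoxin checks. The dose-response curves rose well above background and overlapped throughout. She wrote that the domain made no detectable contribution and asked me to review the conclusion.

Her reading is sound. Equal input can mislead with whole bacteria, because macrophages may ingest more of a mutant, especially after serum opsonization, and the extra load can hide weaker IL-1β induction per bacterium. That situation calls for uptake measurements, backed by a verified block or matched intracellular loads. She added purified, soluble proteins, so there is no bacterial load to differ between wells. Molar concentration is the appropriate dose. She should compare the curves as usual and report no detectable contribution of the domain over the range tested.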